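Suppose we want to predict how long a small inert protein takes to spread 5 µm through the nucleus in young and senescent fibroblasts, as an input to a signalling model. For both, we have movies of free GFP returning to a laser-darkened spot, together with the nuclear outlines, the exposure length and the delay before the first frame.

The usual first move is to fit one D and calculate t = r²/(6D). But molecules diffuse while bleaching at rate k, so each population obeys ∂cᵢ/∂t = Dᵢ∇²cᵢ − k(x,t)cᵢ, and we observe their sum. Slower molecules stay illuminated longer, so a few percent can lower fitted D without the majority slowing.

Therefore, simulate the real exposure and delay, fitting one population per condition first. Labs disagree about slow GFP, so check your residuals, adding a second population only if it removes a reproducible mismatch. Calculate t from the fast D, and compare slow fractions separately.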